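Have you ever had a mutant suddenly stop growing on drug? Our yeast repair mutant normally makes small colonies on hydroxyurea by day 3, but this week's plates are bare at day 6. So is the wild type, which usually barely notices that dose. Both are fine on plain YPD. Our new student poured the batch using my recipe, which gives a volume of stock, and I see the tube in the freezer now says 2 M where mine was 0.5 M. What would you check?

The plates very likely contain four times the intended hydroxyurea. Your usual volume of a 2 M stock would turn 100 mM into 400 mM, enough to stop wild type too.

- Ask the student which tube and volume they used, and confirm the 2 M against the weighing record.
- Repour with a quarter of the volume, adding it once the agar has cooled to about 55 °C, since hydroxyurea is heat sensitive.
- Spot tenfold dilutions of both strains on the new plates, the suspect batch and YPD. The usual pattern should return by day 3.

If the student had already adjusted the volume, or the new plates fail too, make fresh stock from powder. Then rewrite the recipe to give the final concentration.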